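A biologist who finds no protein bound near a gene in two separate surveys will naturally conclude that none is there. Yet surveys that capture DNA-bound proteins with antibodies can miss the same occupied sites, possibly because the machinery that starts transcription gets in the way. Repeating a principle repeats its failures, while making everyone more confident.

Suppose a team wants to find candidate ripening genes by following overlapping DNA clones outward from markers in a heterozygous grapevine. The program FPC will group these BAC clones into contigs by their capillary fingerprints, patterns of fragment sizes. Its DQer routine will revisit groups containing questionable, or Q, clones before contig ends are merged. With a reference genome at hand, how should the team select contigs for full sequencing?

Here too, the reviewer uses the same method as the original witness and is open to the same deception. The DQer is the second survey, comparing fragment sizes again with a stricter cutoff. Unrelated regions that match strongly, possibly through repeats, can pass twice, sending the gene hunters onto the wrong chromosome.

Experience adds what analogy cannot. These chimeras can appear in the stringent opening assembly, rather than in the weaker merges, and most can withstand a cutoff as severe as 1e-60. Their warning sign is an abundance of Q clones remaining after cleanup.

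The team should rank contigs by their share of Q clones, inspecting first those above about 20%. Not every laboratory sees this pattern, so it should also examine a random low-Q sample. It should read clone ends along each contig, mask repeats and locate them in the reference. Wherever at least two clones belong to one chromosome and two to another, it should split the contig and confirm that each piece maps to one region.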